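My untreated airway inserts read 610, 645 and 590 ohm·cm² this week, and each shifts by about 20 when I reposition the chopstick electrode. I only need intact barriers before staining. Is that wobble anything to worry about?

No, that wobble is normal. A shift of 20 on about 600 is roughly 3%, which is expected from chopstick electrodes because the reading depends on their depth and angle. Your three inserts agree well, and values around 600 ohm·cm² indicate a good airway barrier, so go ahead and stain.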